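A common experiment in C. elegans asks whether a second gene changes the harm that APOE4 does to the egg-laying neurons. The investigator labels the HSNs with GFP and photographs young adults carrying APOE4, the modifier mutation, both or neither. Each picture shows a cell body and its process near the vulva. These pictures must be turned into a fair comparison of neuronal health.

Each picture combines development, adult damage and the modifier's own effects. A modifier such as ptl-1 deletion alters soma appearance by itself, which disqualifies soma geometry. Proximal axons mostly develop normally, so later excess kinks, slants and hooks reflect adult change. Therefore, divide misshapen axons by scored axons on day 3, sterilizing with FUdR to exclude distortion by larvae. Beading, blebbing and loss appear inconsistently, so count them separately, verifying loss independently of GFP. Because supporting evidence is limited, require each measure to follow egg-laying failure in fertile siblings.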